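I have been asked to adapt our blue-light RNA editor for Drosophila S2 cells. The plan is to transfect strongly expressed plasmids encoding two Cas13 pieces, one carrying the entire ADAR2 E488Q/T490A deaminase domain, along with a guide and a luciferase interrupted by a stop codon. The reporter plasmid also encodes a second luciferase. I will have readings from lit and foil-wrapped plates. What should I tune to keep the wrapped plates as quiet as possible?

My instinct is to try more guides, but light only controls recruitment, and the deaminase stays active under the foil. When transiently overexpressed, it restores some reporter signal with no guide or even Cas13. That is known from one reporter, so I need to measure it in my fly cells.

I'll compare the reporter alone, the reporter plus the deaminase-bearing piece without a guide, and the whole editor in darkness and light. I'll also run the piece and the whole editor with targeting and non-targeting guides. I need comparable deaminase expression, normalization to the second luciferase, and sequenced RT-PCR products to confirm editing. Induction gets judged against the whole editor in darkness.

If the leak needs the targeting guide, persistence with the single piece points to the guide, while loss points to reassembly and a comparison of split sites. If the unguided piece gives most of the leak, I'll compare deaminase variants lit and wrapped. Quieter ones will cost induced signal, so I'll switch only if enough editing remains.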